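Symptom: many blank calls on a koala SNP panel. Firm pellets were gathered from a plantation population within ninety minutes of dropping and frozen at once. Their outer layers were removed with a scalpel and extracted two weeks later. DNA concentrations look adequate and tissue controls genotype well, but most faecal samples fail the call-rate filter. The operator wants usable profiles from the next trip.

Such gaps arise when shavings from frozen pellets supply too little amplifiable host DNA, while microbial and plant DNA keep concentrations looking healthy. Collect again, and shake each fresh pellet in the kit's starting volume of lysis buffer to dislodge its surface cells. Do not merely soak it or let it crumble. Take it out, freeze the wash promptly at −20°C and extract only that liquid within a month. Call rates may approach those of tissue, but validation is limited, so confirm the improvement on a few animals first.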